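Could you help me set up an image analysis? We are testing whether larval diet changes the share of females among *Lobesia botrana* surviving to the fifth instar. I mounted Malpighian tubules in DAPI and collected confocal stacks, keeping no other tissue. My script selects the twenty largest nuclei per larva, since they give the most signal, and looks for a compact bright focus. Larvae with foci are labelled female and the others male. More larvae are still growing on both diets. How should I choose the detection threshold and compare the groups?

The focus you are detecting, the W chromatin body, does not always enlarge with its nucleus. In your species it is distinct in third-instar females, very small or undetectable in highly polyploid fifth-instar nuclei, and split up in adults. No threshold will recover a compact body that is not there, and your script selects the nuclei most at risk. If diet affects ploidy, it could even create an apparent difference in sex ratio.

1. Base the comparison on anatomy. As the remaining larvae reach the fifth instar, dissect them and record ovaries or testes. Imaging third instars would suit routine sexing, but would miss later deaths in your experiment.
2. Image tubules from these sexed animals with your existing settings, giving you controls for each diet.
3. Remove the rule that selects the largest nuclei. Sample many nuclei of all sizes and allow small foci that recur consistently. Whether smaller nuclei rescue missed females is untested, so check this in your controls.
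4. Set the threshold on some controls and run the rest blind. For each diet, calculate sensitivity, s, as detected females divided by known females, and confirm that males never score positive. You cannot borrow a value, as the existing evidence is qualitative and comes from a single population.
5. Reprocess the old stacks with the outputs "female" and "undetermined". Allow "male" only if control females are reliably detected.
6. For each diet, report bounds of F/N to (F+U)/N, where F counts females, U undetermined larvae and N all larvae. Keep U in the total, since it contains your males.
7. If there were no false positives, also estimate the female share as F/(N × s), carrying the uncertainty in s into the comparison. This does not sex any individual negative.

Finally, never tune the threshold to obtain 1:1. That would assume the answer to your diet question.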